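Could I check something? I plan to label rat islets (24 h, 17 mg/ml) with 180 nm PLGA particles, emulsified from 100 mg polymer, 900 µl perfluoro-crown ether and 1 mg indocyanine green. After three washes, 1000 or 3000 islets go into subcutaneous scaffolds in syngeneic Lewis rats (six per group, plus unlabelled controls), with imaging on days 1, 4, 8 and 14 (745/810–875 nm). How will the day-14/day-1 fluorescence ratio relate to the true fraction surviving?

The obvious reading is that fluorescence scales with islet number, so the ratio should give the surviving fraction. That requires each surviving islet to stay equally bright for two weeks, and I doubt it will. Indocyanine green is only physically trapped in the PLGA. As the particles hydrate at 37 °C, it can leak out, bind proteins and be cleared, and in water it degrades over roughly hours to days. Encapsulation slows this, but fourteen days is ample time.

Could the design cancel that loss? Unlabelled controls only give background, and both graft sizes could fade together while keeping their threefold difference. Macrophages retaining particles from dead islets would push the ratio up, but their dye fades too.

So I expect the ratio to underestimate survival, probably substantially, and even healthy syngeneic grafts may look largely lost. Use the fluorescence to confirm early placement, and measure survival with luciferase-expressing islets or insulin-positive volume in grafts removed on days 1 and 14.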